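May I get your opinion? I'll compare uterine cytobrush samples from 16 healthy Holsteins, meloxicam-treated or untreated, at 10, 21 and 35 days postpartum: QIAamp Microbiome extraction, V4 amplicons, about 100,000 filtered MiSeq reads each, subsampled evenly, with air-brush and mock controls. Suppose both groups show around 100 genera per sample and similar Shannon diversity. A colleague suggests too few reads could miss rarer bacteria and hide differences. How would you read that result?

I'd start with how rare a bacterium must be to escape 100,000 reads. Assuming you subsample near that depth, a genus making up 0.1% of the library gives about 100 reads, and one at 0.01% gives about ten, so both should almost always appear. Detection only becomes patchy at a few thousandths of a percent. With around 100 genera per sample, that is generous coverage, and I'd expect the rarefaction curves to flatten well before the reads run out.

Could whatever lies below that limit hide a diversity difference? Shannon diversity weights each genus by its abundance, so the missing ones would need to add up to an appreciable share of the community. Even 50 missed genera at 0.001% each would total just 0.05% and add roughly 0.006 to the index, far below ordinary variation between cows. Even subsampling also gives both groups the same detection limit. More reads might add a few trace genera to each list, but would leave the comparison essentially unchanged. Its precision is set by your 16 cows and how much they vary, which the confidence intervals will show.

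Your sequencing depth is therefore adequate, and I wouldn't resequence. I'd read the result as no detectable effect of meloxicam on uterine genus richness or Shannon diversity in these healthy cows at 10, 21 and 35 days postpartum.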